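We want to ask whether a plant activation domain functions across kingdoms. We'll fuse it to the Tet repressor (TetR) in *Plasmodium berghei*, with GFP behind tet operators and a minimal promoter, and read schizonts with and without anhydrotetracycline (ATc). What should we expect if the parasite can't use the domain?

Your treatment removes the domain along with the thing that delivers it. Delivery often has consequences of its own, which then pass for specific activity. Acid and base fed into a well to control a surfactant create vortices even when no surfactant forms, possibly through buoyancy.

TetR is your equivalent of those feeds. You may well see GFP that ATc switches off even with a useless domain, and mistake it for conserved function.

In this parasite, TetR alone can drive the reporter, so an inactive fusion should resemble a TetR-only line, which needn't be dark. Make that line, with both constructs as single copies sharing locus, promoters and reporter. Confirm similar protein levels, and claim conserved function only if the untreated fusion is significantly brighter across independent experiments.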